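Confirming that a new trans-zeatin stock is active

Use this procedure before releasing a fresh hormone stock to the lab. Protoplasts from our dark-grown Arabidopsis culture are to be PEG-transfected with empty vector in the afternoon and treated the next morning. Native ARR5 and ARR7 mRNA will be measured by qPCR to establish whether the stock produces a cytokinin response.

1. Match the rest to the readout. A night's wait costs a cytokinin-responsive luciferase reporter most of its response over background, which is why such assays start at 6 hours. This procedure measures native transcripts, which remain inducible.
2. Treat parallel samples with trans-zeatin or mock in the morning, so that both have rested equally.
3. Harvest shortly afterwards, because these genes respond early. Expect an active stock to raise ARR5 and ARR7 about fivefold over mock.

That rise is similar after either rest, so keep the overnight schedule.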